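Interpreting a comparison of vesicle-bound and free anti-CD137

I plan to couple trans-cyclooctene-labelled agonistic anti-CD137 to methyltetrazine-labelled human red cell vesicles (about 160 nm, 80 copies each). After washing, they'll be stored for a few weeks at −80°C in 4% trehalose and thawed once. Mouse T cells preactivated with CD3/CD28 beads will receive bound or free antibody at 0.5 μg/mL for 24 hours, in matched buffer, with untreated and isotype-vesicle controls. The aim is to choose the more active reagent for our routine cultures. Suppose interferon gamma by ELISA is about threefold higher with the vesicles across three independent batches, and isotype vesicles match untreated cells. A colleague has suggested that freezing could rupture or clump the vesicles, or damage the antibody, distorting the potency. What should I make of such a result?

The obvious reading is that vesicle-bound anti-CD137 is the stronger costimulus at this dose. That makes biological sense. CD137 signals best when clustered, and a particle carrying about 80 antibodies can gather receptors much more effectively than a free bivalent antibody. The effect repeats across three batches, and the inactive isotype vesicles argue against stimulation by the membranes or coupling chemistry alone.

For freezing to undo that conclusion, it would have to create an advantage that you would not get in routine use. Inactivating or detaching antibody would tend to weaken the vesicle preparation, making your threefold difference an underestimate. Rupture would leave antibody on membrane fragments, which is also unlikely to improve it. Clumping could push either way, by burying antibody or increasing cross-linking, but trehalose and a single thaw from −80°C should limit it. More decisively, you are testing the stored, once-thawed material that you would actually put into your cultures. Any change caused by storage is part of that reagent's performance, and the three batches indicate that this performance is reproducible. A comparison with fresh vesicles would tell you how much activity survives storage, but you do not need that to choose between these two reagents.

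The straightforward reading holds. The vesicles give about three times as much interferon gamma at 0.5 μg/mL over 24 hours, so choose them, and keep storing and thawing them the same way.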